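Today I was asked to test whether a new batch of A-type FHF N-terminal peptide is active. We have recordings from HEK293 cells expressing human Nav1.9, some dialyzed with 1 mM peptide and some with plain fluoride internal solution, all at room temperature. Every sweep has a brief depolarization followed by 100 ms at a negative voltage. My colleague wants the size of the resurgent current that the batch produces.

I need the first few milliseconds, because Nav1.9 resurgence peaks around 2 ms. Anything that creeps up and stays is probably window current and should appear without peptide too, so a whole-step maximum could pass an inactive batch. I'll overlay both groups and fix an interval after the control tails but before that creep. My readout will be its leak-subtracted inward peak, as a percentage of the transient peak near −30 mV. I'll log the late current separately. Subtracting it would undersell the peptide, since it grows after my peak.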